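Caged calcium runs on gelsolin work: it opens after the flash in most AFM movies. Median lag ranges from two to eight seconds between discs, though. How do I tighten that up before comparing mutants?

My best bet is that each flash releases a different amount of free calcium. Unphotolysed cage rebinds calcium, so small differences in UV dose or loading produce large differences in what gelsolin sees.

Make one batch of cage and calcium mix for the whole comparison and freeze single-use aliquots in the dark. Keep your working recipe if it is near 1 to 2 mM NP-EGTA at about 80% loading, and hold the pH with 20 to 50 mM HEPES. If you use DM-nitrophen, remember that magnesium competes for it. Rinse each disc twice with the mix so leftover buffer cannot dilute it, and use the same final volume.

Fix the UV spot position and pulse length, measure power at the sample each session, and keep the geometry constant because the cantilever can shade the field. Use only the first flash on each filling. Calibrate with a low-affinity indicator such as Fluo-5N, then increase the dose until the lag stops shortening. On that plateau, dose errors matter much less.

To find the source quickly, run wild type on three discs at your usual dose and three at double. If the medians converge, it was calcium delivery. If they do not, suspect surface attachment, followed by temperature and tip force. Tight attachment may slow opening, so if you coat with polylysine, check whether bare mica shortens the lag. Standardise the time since cleaving, protein concentration and adsorption time, let the cell equilibrate, and use the same gentle tapping settings.

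Also bootstrap your existing lags. With roughly exponential waiting times and only ten molecules per disc, sampling alone can give severalfold differences in median. Aim for 30 to 50 per disc where possible.

For the mutants, interleave wild type each day and use at least four or five discs per construct, treating the disc as the replicate. Keep molecules that never open as censored observations in survival curves, or slow mutants will look falsely fast. Add one subsaturating dose, since saturation can hide a change in calcium affinity.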